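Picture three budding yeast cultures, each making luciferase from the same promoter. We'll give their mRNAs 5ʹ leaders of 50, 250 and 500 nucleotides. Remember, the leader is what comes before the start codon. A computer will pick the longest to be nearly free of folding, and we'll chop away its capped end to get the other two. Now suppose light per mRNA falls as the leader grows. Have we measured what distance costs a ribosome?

Not yet, because we changed the sequence too. In the budding yeast reporter and strain background where this is established, that chopping strategy makes 500 nucleotides about eight times worse than 50. Leave out the known repressive cytosine-rich motifs, keep the capped end identical, and it's only about twice as bad.

So do both, extending downstream of a fixed first 50 nucleotides and preserving the start codon context. Even twofold isn't necessarily pure length. Design another motif-free 500-nucleotide leader independently, sharing just those ends, and compare light per mRNA. If they disagree, you redesign the series.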